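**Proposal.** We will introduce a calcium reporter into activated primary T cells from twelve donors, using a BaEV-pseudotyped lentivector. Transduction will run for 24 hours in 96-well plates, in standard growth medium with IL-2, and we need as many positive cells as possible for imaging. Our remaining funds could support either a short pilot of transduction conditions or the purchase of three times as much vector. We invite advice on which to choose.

**Review.** Buying more would raise the dose while keeping an environment inherited from routine culture. When uptake requires a particle to stay engaged with a cell, the surrounding fluid may be what limits success, and output then need not rise in step with input.

In this proposal, the unexamined condition is the medium's viscosity, about 0.8 centipoise (cP). For primary NK cells that is far from optimal. Extra BaEV vector brings diminishing returns, whereas methylcellulose at 3 cP gives around five to eight times the reporter transduction with no measurable toxicity. Prolonged receptor contact may be the reason, and the cells apparently must express the envelope's receptor, as activated T cells do. Evidence in T cells is only preliminary, but I suspect that much of the purchase would be wasted.

I recommend the pilot. Using three donors, compare plain medium with methylcellulose at final viscosities of 1.5, 3 and 6 cP, calibrated at 37°C. Bracketing matters because the NK response declines beyond 3 cP. Don't budget for commercial enhancers, which in NK cells are weaker and add nothing to thickening. Test two subsaturating vector doses, wash at 24 hours, and choose the condition giving the most viable positive cells around day nine.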